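At 0.5 mM, the inhibitor BES is supposed to stop methanogenic microbes in a lake sample. In oxygenated water it can also boost methane output, possibly from photosynthetic bacteria, so equal rates in treated and untreated bottles cannot show that methanogens are idle. Any inhibitor may put back by one path what it removes by another.

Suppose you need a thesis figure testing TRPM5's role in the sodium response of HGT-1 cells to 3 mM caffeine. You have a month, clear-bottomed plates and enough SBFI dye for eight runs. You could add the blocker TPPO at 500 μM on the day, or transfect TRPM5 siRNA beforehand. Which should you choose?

The first option, like the bottles, yields only a drug's net effect, in which opposing actions can cancel. TRPM5 corresponds to the methanogens, and TPPO supplies the unwanted boost, possibly through other channels. Alone it raises the signal about as much as caffeine, and with caffeine the response roughly doubles. Your figure would argue against a channel on which most of the response depends.

Choose siRNA as the primary test. Nicotine is no substitute, because it depresses the baseline, and the TRPM4 blocker 9-phenanthrol overlaps SBFI's spectrum.

1. Prepare TRPM5-silenced, mock and non-targeting groups.
2. Confirm knockdown by qPCR. Losing 40–70% of the transcript can be enough.
3. Give each group vehicle and caffeine, six wells apiece, and compare at 30 minutes.
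4. Complete at least four independent experiments, and take a consistently smaller response after silencing as support for involvement.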